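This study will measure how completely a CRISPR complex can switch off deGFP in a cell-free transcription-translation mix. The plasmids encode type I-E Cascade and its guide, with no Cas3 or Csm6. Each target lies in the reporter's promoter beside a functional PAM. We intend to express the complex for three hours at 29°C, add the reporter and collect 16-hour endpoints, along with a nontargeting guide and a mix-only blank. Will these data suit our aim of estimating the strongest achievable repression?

The planned schedule suits that aim. Expressing an effector in advance can hide repression when it is a type III-A Csm complex assayed without Csm6, as is known for Ligilactobacillus salivarius complexes. Our effector is Cascade, for which a head start can turn partial repression into undetectable expression. We will subtract the blank from every endpoint and divide each targeting value by the nontargeting value. Because the wait can also produce some repression at a poor PAM, we will include such a target as a control. We will keep the three-hour incubation.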